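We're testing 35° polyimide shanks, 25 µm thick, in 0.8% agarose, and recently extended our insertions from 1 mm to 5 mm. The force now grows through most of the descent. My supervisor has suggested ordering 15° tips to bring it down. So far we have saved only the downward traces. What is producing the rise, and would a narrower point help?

Hold the order until you have recorded withdrawal and filmed the crack using DiI. Tips like yours usually cut straight at near-constant force in shallow gel, but friction can multiply the load deeper down. Conical cracking, typical of blunt or thick tips, also causes a climb by compressing gel, often tens of times steeper than straight cutting. If you see cones, revisit the tip. If the crack is straight and extraction takes substantial force, try lubricant and film again. Sharp probes give conflicting results across labs, so check yours at full depth.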